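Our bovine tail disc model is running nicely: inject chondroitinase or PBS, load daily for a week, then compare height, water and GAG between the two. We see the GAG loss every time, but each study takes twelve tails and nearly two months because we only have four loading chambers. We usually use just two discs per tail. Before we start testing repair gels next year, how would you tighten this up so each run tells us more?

I'd take four to six discs per tail and reserve the chambers for comparisons that need loading.

1. Run four discs from one tail together as PBS, enzyme plus sham repair, and enzyme plus each of two gels. Rotate levels and chambers, so six runs give six matched comparisons.
2. Use spare discs for day 0 baselines and for screening gels in unloaded culture. Control outer annulus can swell in culture, making enzyme discs look dehydrated even at native water content. This varies between setups, so check both groups against the same tail's day 0 disc, region by region.
3. Measure height and stiffness before digestion, after digestion and after repair, and save the medium for GAG release.
4. Pilot digestion outside the chambers, which frees loading time if the damage matches your current model.

Size the study from your existing variation, allowing for repair being only partial. Test gels early for extrusion under load, and run gel-only DMMB blanks, since anionic polymers can read as GAG.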